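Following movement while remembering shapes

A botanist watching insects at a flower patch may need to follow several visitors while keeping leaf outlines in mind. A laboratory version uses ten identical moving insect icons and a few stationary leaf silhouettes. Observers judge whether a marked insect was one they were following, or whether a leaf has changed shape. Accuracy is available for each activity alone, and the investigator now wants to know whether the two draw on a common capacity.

It is tempting to show the leaves, insert a spell of tracking, and test the leaves afterwards. That order makes memory span the entire competing task, which observers may favour. The loss then falls on memory, and tracking can appear independent even when it is calibrated and reported first. A fair test gives the tasks one shared schedule.

1. Calibrate each observer by varying insect speed and leaf number. For each task, run about 50 widely spaced trials and 50 near threshold. Aim for 70% correct, which practice should lift to about 75%, because easy tasks conceal costs.
2. Display the leaves while ringing five insects, allowing about 1.2 seconds for both.
3. Remove the rings and replace the leaves with neutral stationary placeholders. Move the insects for several seconds, keeping all objects at least 2.5 degrees apart.
4. Freeze the scene and present both tests at once. Ring one insect, a target on half the trials, and restore the leaves, with one changed on half the trials.
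5. Only now ask one randomly selected question. Observers must thus maintain both tasks, and no earlier answer can disturb the one you score.
6. Run single-task blocks with the same displays, saying which set to ignore. Gather roughly 250 responses per observer for each task under each load, single and dual.
7. Fit each observer's logistic regression with task, load and their interaction. A task's cost is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)]. A fall from 75% to 62% is about 0.6.

Confirm that baselines remain below ceiling and that individuals match the group's direction. If just one task declines, examine timing and priority first. Mutual costs indicate competition, but that may occur at encoding. The evidence is limited and concerns dots and colours, so pilot the procedure with shapes.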